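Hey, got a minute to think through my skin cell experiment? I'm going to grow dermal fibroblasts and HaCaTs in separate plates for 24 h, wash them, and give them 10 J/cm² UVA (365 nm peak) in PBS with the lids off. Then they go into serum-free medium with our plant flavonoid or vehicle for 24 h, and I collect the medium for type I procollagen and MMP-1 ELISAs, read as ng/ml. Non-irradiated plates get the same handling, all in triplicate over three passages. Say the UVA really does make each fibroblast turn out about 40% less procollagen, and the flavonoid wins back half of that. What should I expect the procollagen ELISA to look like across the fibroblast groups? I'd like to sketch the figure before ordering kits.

The ELISA reads what accumulates in the medium, so with equal volumes it reflects output per cell multiplied by cell number. That makes me check whether UVA would leave you with appreciably fewer fibroblasts. However, 10 J/cm² at 365 nm is normally a sublethal dose for them, and irradiating in PBS avoids the phototoxic products that form in culture medium. Even a 5–10% loss would only move a reading of 60% to roughly 54–57%, and both irradiated groups get the same exposure before treatment. There will also be little division during a day without serum, so the concentrations should track production per cell well.

The absolute ng/ml will depend on your cells, seeding density and medium volume, so sketch the axis relative to the control for now. Draw three bars, with non-irradiated vehicle at 100%, UVA plus vehicle at about 60%, and UVA plus flavonoid at about 80%. If the control read 200 ng/ml, for example, the others would be near 120 and 160.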